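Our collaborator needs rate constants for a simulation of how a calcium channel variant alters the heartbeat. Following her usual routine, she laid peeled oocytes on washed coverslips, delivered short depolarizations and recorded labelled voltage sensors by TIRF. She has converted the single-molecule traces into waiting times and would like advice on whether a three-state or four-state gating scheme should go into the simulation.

First, collect new traces with the oocytes supported on a hydrated layer of high-molecular-weight polyethylenimine. Incubate scrupulously clean coverslips for half an hour in saline containing about 8.6 mg/mL of the 750 kDa polymer, wash out the excess with saline and mount the cells without letting the surface dry. Although positively charged, this layer preserves a path for current while keeping the labels within TIRF range. An albumin block is too thin to substitute.

On uncoated glass, the contact region may take ten milliseconds or longer to charge, whatever the electrodes show. A model can absorb that delay as an extra closed state or a slow forward rate, and the heartbeat simulation would inherit the error.

Before choosing a scheme, use di-8-ANEPPS on coated and uncoated slips to establish that the supported membrane charges severalfold faster than the quickest modelled transition. Also match averaged single-molecule traces to macroscopic fluorescence. The coating's single-molecule track record extends only to long steps, so anchor the fast rates with cut-open fluorimetry.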